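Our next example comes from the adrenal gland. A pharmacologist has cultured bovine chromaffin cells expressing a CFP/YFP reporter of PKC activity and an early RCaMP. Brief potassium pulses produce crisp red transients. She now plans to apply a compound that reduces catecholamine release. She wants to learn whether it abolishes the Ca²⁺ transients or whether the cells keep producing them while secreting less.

Her most important step is to prepare companion cultures carrying the high-affinity indicator YC-Nano50 alongside RCaMP. These must lack the PKC reporter, whose fluorescence would overlap with YC-Nano50's.

Why take the trouble? Her RCaMP is half occupied near 1 μM Ca²⁺, and YC-Nano50 near 50 nM. A compound that merely reduces entry could erase the red signal while real transients continue.

She should give both sets of cultures matching potassium pulses, with vehicle or compound present from before the first pulse through every washout. After subtracting background, she divides the yellow/cyan ratio and red intensity by their baselines. Both must follow each pulse in vehicle. She then counts YC-Nano50 rises that are reversible, timed to the pulses, and bigger than buffer-exchange artifacts.

If those survive while RCaMP goes quiet, she reports persisting transients, measured in parallel cells. If both sensors are quiet, she checks that YC-Nano50 has room to rise from rest before reporting none detectable. The support for this approach is thin and comes from one insulin-secreting line, so her own paired traces must establish whether RCaMP misses anything here.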